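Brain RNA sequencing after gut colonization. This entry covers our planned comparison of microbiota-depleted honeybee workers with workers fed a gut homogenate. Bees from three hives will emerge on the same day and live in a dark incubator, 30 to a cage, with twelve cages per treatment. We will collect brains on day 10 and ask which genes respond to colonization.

Check each bee's physiological state before choosing brains. By day 8, same-age caged workers divide into nurse-like and forager-like groups, even in darkness. Roughly ten times as many brain genes differ between these states as between microbiota treatments, so an uneven mix could hide or mimic a colonization effect.

1. Sample randomly across all cages, because the forager-like share varies among them.
2. Record body and gut weights and score the hypopharyngeal glands blind. These support the labels, since forager-like bees average lighter, with more degenerated glands.
3. Store each brain and its carcass at −80°C so that classification can precede sequencing.
4. Soak the gutted thorax and abdomen in hexane for ten minutes, concentrate to about 100 µL, and run GC–MS to measure cuticular hydrocarbons.
5. Cluster relative peak areas (Euclidean distances, Ward's criterion) alongside source-hive nurses and returning pollen foragers. Caged bees joining both references indicate mixed states.
6. If they are mixed, try balancing states across treatments. The benefit is unproven and it takes extra bees, so begin with one small batch.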